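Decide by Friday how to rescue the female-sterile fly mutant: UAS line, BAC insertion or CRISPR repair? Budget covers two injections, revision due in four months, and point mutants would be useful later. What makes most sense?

I'd use one injection for a genomic BAC rescue and the other for a smaller genomic construct that you can later mutate. Native regulation gives you the best chance of restoring fertility, and two constructs protect the deadline.

1. The BAC is the safest route for the revision. Choose a P[acman] clone covering the gene and its flanks, preferably from the roughly 20 kb library, since these integrate more readily than the 80 kb clones. Use phiC31 at a site on a different chromosome from your mutation, such as attP40 on the second or attP2 on the third.
2. For the smaller construct, clone the gene with about 2 to 3 kb upstream and 1 kb downstream into an attB vector, and use the same landing site. Rescue with this helps exclude neighbouring genes on the BAC and gives you the matched control for future point mutants.
3. UAS is the better second injection if the gene is too large to clone easily or reviewers want germline versus soma tested. Use UASz or UASp with nanos-GAL4 for the germline, because UASt works poorly there, and traffic jam-GAL4 for follicle cells. Failure is hard to interpret, as timing or dose may be wrong.
4. CRISPR repair is best if the question is whether one particular lesion causes the sterility. Otherwise, it takes more screening and gives you no reusable platform for mutants.

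Allow two to three weeks for DNA preparation, about six for injection and balanced transformants, and four to six for crossing into the mutant and testing. That leaves little slack, so check clone availability and book both injections before Friday, then build the balanced mutant stocks while you wait.

Score eggs laid and hatch rate for about 20 females per genotype, alongside wild type and mutant siblings without the transgene. If possible, test rescue with your allele over a deficiency, so that a second sterile mutation on the chromosome cannot mask success.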